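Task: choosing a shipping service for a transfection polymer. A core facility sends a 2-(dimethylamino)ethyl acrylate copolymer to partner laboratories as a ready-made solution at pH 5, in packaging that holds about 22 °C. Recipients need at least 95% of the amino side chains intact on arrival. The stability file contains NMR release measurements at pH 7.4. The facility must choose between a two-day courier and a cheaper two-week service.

Likely error: Dividing the pH 7.4 rate by 250 makes two weeks look safe. Acidification actually slows this hydrolysis only around sevenfold in its fast first phase and twentyfold afterwards.

Action: Book the courier and dispatch fresh solution. An initial constant near 0.016 per day allows −ln(0.95)/0.016, or about three days, from dissolving intact polymer. Verify that estimate in the shipped formulation. Consider slower delivery only after measuring both rates at pH 5 and showing that k1·t1 + k2·(t − t1) stays below 0.051, where t1 is the fast phase's duration and t is the solution's age.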